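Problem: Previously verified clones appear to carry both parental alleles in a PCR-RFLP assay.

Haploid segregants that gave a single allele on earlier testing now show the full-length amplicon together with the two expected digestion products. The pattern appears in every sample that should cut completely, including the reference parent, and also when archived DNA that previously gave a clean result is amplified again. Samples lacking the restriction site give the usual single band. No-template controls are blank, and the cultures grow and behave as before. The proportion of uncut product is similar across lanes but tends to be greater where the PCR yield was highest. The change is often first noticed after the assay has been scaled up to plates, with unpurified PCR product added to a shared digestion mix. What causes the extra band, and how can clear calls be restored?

The extra band is almost certainly undigested product. The reference parent and archived DNA show it too, so the strains are fine. Most likely the scaled-up digest has too much DNA and PCR buffer for the enzyme available, which explains why the strongest PCRs cut worst.

Use less product, about 2 to 5 µL (100 to 200 ng) in a 20 to 30 µL digest, with the recommended buffer and 5 to 10 units of enzyme for one to two hours. Keep the enzyme stock below a tenth of the volume. Make the shared mix fresh on ice with 10% excess, add enzyme last and mix thoroughly, since glycerol sinks. Seal and spin the plate before incubating.

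The next candidate is weakened enzyme, especially if the tube now spends longer on the bench. To distinguish these, split one strong PCR from the cutting parent and digest it at the current volume, diluted fivefold, and column purified, each with both old and fresh enzyme. Rescue by dilution points to overload or carryover, rescue by purifying the same amount of DNA points to carryover, and rescue only by fresh enzyme means the stock needs replacing. If everything cuts in tubes, check plate mixing, evaporation and temperature. Purification also removes active polymerase, which can modify the cut ends.

If a resistant band survives all of this, amplify again with fresh reagents and five fewer cycles. Trace contamination with the noncutting allele can produce uncuttable heteroduplexes late in PCR, although your blank controls make that unlikely.

Put both parents and a deliberate 1:1 mixture on every plate, and score only when the cutting parent digests completely. Existing PCR products can usually just be diluted and digested again. If the enzyme remains fussy in PCR buffer, switch to another that recognises the same site, or use allele-specific PCR.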